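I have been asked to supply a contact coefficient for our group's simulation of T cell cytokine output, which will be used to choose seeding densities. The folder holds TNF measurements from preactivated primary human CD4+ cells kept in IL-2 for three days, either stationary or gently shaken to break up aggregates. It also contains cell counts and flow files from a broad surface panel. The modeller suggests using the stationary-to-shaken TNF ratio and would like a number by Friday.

I should check CD25 and ICAM-1 before fitting anything. Shaking can lower both on activated cells despite IL-2, so I expect a reduced baseline that could inflate the coefficient and distort our density choices. The evidence is slim and inconsistent between labs, which makes our own files the test. I'll calculate log2(shaken/stationary) for each donor's median intensities across live singlets. If those come out negative, I'll label the TNF ratio as a blend of agitation, contact and activation, and request stationary LFA-1 blockade before we treat it as a contact term.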